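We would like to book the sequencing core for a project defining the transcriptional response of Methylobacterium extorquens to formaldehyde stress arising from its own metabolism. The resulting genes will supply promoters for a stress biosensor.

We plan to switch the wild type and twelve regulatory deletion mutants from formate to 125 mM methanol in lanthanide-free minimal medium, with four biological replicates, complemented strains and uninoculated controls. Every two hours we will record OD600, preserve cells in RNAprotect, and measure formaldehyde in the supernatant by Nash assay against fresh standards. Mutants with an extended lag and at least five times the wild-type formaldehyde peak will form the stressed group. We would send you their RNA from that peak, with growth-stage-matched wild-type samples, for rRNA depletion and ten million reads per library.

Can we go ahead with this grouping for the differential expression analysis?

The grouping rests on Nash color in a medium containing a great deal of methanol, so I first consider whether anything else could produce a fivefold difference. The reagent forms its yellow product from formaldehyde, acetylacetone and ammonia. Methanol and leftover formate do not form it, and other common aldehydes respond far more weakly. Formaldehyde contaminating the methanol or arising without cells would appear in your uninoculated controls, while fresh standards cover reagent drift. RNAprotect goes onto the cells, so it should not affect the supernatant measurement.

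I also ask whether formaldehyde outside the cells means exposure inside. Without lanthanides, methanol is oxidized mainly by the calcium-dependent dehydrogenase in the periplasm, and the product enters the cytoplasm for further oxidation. It can therefore reach the medium without ever building up in the cytoplasm. A high reading could come from cells that are overwhelmed, or from cells that shed formaldehyde readily and keep their internal pool normal. Requiring a lag does not separate them, because a cell losing its carbon could also be slow to start growing. Complementation would restore either defect. Your stressed group thus risks including mutants whose RNA reflects carbon shortage, which would give you the wrong promoters.

I would bank the RNA as planned, but assign groups only after measuring formaldehyde inside the cells. Throughout the lag, pellet a separate aliquot of each mutant and the wild type, remove the medium thoroughly, and assay the lysate, normalizing to total cell volume. Inoculate densely enough that lagging cultures give a readable signal. Plate for viable counts at the same times.

Send as stressed the mutants whose internal formaldehyde clearly exceeds the wild type's, especially where viability falls, and use the RNA from that internal peak.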